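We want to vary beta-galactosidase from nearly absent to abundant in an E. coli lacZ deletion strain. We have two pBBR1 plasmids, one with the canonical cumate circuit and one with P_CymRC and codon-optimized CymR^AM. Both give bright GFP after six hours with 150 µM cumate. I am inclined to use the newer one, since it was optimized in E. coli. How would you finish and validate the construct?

Use the newer cassette, but restore Ser110 and Ala171 in its repressor. The evolved substitutions, S110G and A171V, raise basal expression and narrow the titration range on pBBR1 even in E. coli. A171V contributes most, but each causes leak, so revert both. Preserve P_CymRC and the codon optimization.

Run this hybrid beside both existing plasmids with solvent alone and roughly 3 to 200 µM cumate, going higher if there is no plateau. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600), and assess baseline, maximum and graded range individually. The hybrid should have the lowest baseline, though copy number or repressor abundance could alter the order.

Next, blot uninduced cells, then insert lacZ and compare uninduced activity against an enzyme-free control. Product can accumulate even when a blot shows nothing. If that activity is too high for your purpose, integrate a single copy and measure again.

For growth comparisons, include an empty circuit and a circuit-free backbone, each with and without cumate, because the repressor itself may affect physiology.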